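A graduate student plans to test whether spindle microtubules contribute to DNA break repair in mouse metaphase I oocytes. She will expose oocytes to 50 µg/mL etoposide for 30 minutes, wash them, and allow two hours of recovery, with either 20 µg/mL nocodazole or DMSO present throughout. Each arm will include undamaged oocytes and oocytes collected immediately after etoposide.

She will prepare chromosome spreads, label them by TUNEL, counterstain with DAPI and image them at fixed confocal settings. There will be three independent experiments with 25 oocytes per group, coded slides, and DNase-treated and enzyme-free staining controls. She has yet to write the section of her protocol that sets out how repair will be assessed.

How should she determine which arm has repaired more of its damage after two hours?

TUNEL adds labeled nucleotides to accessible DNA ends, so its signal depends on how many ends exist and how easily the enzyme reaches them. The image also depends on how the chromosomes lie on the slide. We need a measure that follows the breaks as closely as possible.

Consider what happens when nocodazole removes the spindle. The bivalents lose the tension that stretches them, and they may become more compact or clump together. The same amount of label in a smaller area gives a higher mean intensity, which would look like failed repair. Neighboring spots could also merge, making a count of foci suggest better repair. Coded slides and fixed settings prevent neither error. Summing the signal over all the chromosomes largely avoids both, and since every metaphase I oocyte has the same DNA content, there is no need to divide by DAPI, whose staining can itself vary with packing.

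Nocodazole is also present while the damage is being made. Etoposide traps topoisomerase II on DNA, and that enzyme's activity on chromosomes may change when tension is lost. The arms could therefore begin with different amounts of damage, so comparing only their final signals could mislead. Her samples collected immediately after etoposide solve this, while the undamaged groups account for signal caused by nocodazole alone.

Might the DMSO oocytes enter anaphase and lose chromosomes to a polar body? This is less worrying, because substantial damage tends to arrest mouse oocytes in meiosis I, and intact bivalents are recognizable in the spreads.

That leaves enzyme access, which none of these corrections addresses. Could it change in just one group? Only the nocodazole recovery oocytes spend two hours with both broken DNA and no spindle. If that combination disorganizes their bivalents, ends could become harder to label, and the arm with more damage could give the weaker signal. The drug-only and immediate samples might look perfectly normal. Even equal DNase staining would show only that newly cut, exposed DNA can be labeled.

I would have her decide the question by comet assay, which lyses the oocytes and measures DNA migration without a labeling enzyme. She should set aside oocytes from each group, subtract each arm's undamaged value, and calculate the share of initial damage left at two hours, using the three experiments as paired replicates. The arm with less left has repaired more.

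Before interpreting TUNEL, she should count how many bivalents retain their cruciform shape. Where structure differs between arms, a lower signal may simply mean poorer labeling, and it counts as repair only if the comets agree.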